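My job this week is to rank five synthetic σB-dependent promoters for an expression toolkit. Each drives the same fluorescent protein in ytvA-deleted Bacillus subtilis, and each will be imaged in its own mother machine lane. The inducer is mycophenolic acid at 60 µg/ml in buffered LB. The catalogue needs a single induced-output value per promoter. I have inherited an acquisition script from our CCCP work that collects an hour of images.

Energy stressors can differ about tenfold in how quickly they raise a σB reporter. Half-maximal fluorescence comes at around 20 minutes with 40 µM CCCP, but around 190 minutes with our inducer. The likely explanation is that CCCP stops ATP production directly, while mycophenolic acid works through guanine nucleotide depletion. With the inherited script, I would mainly be ranking promoter leakiness.

The slow response is sustained, whereas the CCCP response fades, so I can afford to measure late. I will extend the first run to at least 10 hours after the inducer reaches the cells, allowing for the dye-measured tubing lag and keeping 10-minute frames. For each promoter, I will divide the mean rise above baseline by the maximum rise. The common scoring window starts when all five remain above about 0.9.

Output will be each lineage's six-frame average in that window, less its uninduced level. I expect to score at six to eight hours, but that estimate needs checking against flat traces. I will also compare rankings with and without dying cells and crowded channels, which create false peaks.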